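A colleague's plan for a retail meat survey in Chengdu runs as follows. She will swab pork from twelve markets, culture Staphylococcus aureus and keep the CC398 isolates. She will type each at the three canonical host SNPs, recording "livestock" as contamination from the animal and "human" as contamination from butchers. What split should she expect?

Before blaming butchers, place every "human" isolate in a tree with classic livestock references and regional animal and human genomes. The SNPs recognise only the classic livestock branch. Most Chinese livestock CC398 types as human, largely falling in a separate, mostly animal clade known from genomes available by 2019. She could therefore get many human calls even if every isolate came from a pig. An incomplete immune evasion cluster (scn, chp, sak) together with tet(L) supports livestock association. Relabel that column "outside the classic livestock clade", and assign sources after building the tree.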